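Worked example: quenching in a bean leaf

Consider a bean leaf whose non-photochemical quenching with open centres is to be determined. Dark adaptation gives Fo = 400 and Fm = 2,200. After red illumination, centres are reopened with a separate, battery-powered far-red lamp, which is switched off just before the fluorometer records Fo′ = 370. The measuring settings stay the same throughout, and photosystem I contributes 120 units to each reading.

A hasty answer of Fo/Fo′ − 1 would understate quenching severalfold by omitting the background subtraction and the factor Fm/Fo.

The readings themselves are usable. Fo′ can be inflated when a fluorometer's built-in far-red raises its measuring-light intensity, but this lamp is independent and is off during measurement. No far-red correction applies.

Subtract 120 from each value and proceed normally. The expression (Fo/Fo′ − 1) × Fm/Fo becomes (280/250 − 1) × 2,080/280, giving an open-centre NPQ of about 0.89 at the time of the reading.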